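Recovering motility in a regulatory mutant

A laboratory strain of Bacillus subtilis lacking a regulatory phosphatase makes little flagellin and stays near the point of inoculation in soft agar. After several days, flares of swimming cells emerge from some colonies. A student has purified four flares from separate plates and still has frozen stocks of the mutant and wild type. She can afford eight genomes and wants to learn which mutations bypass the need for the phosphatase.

Two of those genomes should come from wild type that has undergone the same selection. An expanding edge rewards faster spreading even in normal cells, so within days a flare can acquire both a suppressor and a general adaptation to agar. If adaptations concentrate in one gene while suppressors scatter across a pathway, counting hits favors the wrong gene, even one mutated in every flare.

Grow independent wild-type colonies with matching medium, temperature, lighting and duration, and purify their edges identically. Sequence two such isolates, the four flares and both unselected parents. Subtract each parent's variants from its descendants, remembering to examine large deletions. Genes hit in both backgrounds, at any position, are probable assay adaptations. Group the remaining changes by operon and pathway, favoring those that would offset loss of the phosphatase.

Evidence for this pattern is limited, and shared mutations may still contribute. Check for restored flagellin, then rebuild the candidate and the adaptation singly and together in the unselected mutant. Score spreading before new flares appear.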